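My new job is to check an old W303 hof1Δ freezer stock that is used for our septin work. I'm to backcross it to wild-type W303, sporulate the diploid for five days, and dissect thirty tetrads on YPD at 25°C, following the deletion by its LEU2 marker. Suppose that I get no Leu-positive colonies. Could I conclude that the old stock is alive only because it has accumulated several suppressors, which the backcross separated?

That argument needs the plain mutant's death on my plates to mean that it couldn't live anywhere unaided. But I would have tried just one medium, trusting the low temperature to make it forgiving. A mutant's permissive range can differ between media, and the rich one may allow less. Death under one set of conditions can't show that survival elsewhere requires a second mutation.

For W303 hof1Δ, I should expect the spores to die on YPD at 25°C. The reason hasn't been established, but most of them grow at that temperature on synthetic glucose medium. An entirely unsuppressed stock would therefore give me no Leu-positive colonies, and I might condemn it, along with our septin results, for nothing.

I'll dissect directly onto synthetic complete agar instead: 6.7 g yeast nitrogen base with ammonium sulfate, 20 g glucose and 20 g agar per litre, fully supplemented, with leucine left in so that the sisters grow. I'll hold the plates at 25°C for about four to seven days. Uniformly small mutants, in numbers near those of the wild types, would give no sign of a segregating suppressor, whereas two distinct mutant size classes would need following up. Reviving the stock, mating it, scoring markers and growing fresh segregants to freeze will all be done on synthetic medium at 25°C as well.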